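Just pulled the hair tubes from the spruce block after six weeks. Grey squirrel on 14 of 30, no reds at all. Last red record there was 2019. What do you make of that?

Most likely greys have replaced the reds in that block. With 47% of tubes visited, greys are well established, and no red records since 2019 fits the usual pattern of competition and squirrelpox. I'd report "reds not detected, probably no resident population", since a few could still be missed. The two species may or may not use your tubes equally, so check how readily the same setup picks up reds where they are known to live.

To firm that up:

1. Recheck the hairs under a microscope, because colour is unreliable and tubes can hold both species. Negative staining with ink shows the longitudinal groove typical of red guard hairs.
2. Run cameras on feeders with hazelnuts and sunflower seed for three to four weeks in the purest spruce, far from broadleaves, where reds hold on longest. Disinfect feeders and tubes, as they can spread pox.
3. Look at the cone crop. A heavy one keeps squirrels off bait, so repeat in spring if cones are plentiful. Stripped cones won't separate the species.
4. Ask the local squirrel group or records centre for recent reds within about 5 km.

If reds turn up in or near the block, sustained grey control is worthwhile, starting around your 14 positive tubes. If the second survey is blank and there are none nearby, treat them as locally lost and put the effort where they persist.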